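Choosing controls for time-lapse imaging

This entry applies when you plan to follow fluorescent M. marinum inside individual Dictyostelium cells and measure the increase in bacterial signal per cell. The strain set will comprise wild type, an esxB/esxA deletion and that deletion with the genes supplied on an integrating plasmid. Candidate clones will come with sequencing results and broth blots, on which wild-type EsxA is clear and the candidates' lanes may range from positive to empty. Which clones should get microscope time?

Any genetically correct clone is eligible. Booking only those with an EsxA band risks losing a good control, because a complement can grow roughly like wild type in amoebae without one. The explanation is unsettled, and there is too little evidence to say how often it occurs.

1. Verify the deletion, the insert sequence and normal growth in broth. These checks decide which clones stay in the collection.
2. Probe lysate and culture filtrate for both EsxA and EsxB, with wild type and the deletion on the same membrane. Take a long exposure, which may reveal a little EsxB in the lysate. That is only indirect evidence of EsxA, and its absence does not disqualify a clone.
3. Image the candidates, wild type and the deletion in the same session, starting from similar bacterial loads. This is the deciding step, since only the two references show what rescue and failure look like that day.
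4. Wash off free bacteria, suppress their growth and measure only signal within amoebae. Bacteria in the medium also fluoresce and would distort the result.
5. Divide each cell's final signal by its initial signal, and compare strains across independent infections. Many cells from one dish do not show reproducibility.
6. If a candidate grows partly or not at all, recheck its construct and test for the envelope lipid PDIM by thin-layer chromatography. PDIM loss gives intermediate growth while leaving hemolysis about normal, so a hemolysis test would miss it. If both checks pass, low expression remains possible, and another clone or construct is the next thing to try.
7. File the blot and the growth result separately. Neither normal secretion nor normal membrane damage follows from restored growth.

Use a clone as the imaging growth control once it repeatedly outperforms the deletion and approaches wild type, with or without a band.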